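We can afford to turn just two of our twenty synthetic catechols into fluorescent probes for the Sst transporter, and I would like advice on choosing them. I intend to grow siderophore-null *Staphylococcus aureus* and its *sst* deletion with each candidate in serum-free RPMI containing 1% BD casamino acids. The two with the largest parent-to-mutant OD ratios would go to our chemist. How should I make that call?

Those ratios could send your chemist two inert compounds, because in this medium the parent already imports iron through Sst and outgrows the mutant with no catechol added. Suppress that growth first with horse serum, starting from the recipe of 0.2% serum with 200 µM norepinephrine as the positive control. Using one lot of casamino acids, titrate until both strains fail without ligand, both grow with excess iron, and norepinephrine restores only the parent. Rank candidates by OD with compound minus OD without, and commission the two best that leave the mutant unchanged.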